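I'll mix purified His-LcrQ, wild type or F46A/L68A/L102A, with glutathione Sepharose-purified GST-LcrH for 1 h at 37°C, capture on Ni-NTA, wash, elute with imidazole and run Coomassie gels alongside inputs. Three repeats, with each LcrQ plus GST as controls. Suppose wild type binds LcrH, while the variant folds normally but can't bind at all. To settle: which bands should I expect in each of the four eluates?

I first wonder what arrives with the GST-LcrH. Leftover glutathione can coordinate or reduce nickel, but it would have to strip much of the resin's capacity to change the pattern. After dilution into a buffered binding mixture, that is unlikely, and poor His-LcrQ recovery would reveal it.

Could the resin retain GST-LcrH by itself, or could the hour at 37°C produce aggregates that settle with the beads? The GST controls wouldn't reveal stickiness specific to LcrH. However, the fusion has no His tag, and ordinary washes with salt and low imidazole should leave at most a trace by Coomassie. Substantial background would also show in the nonbinding variant's lane. Imidazole then releases either LcrQ equally, since the substitutions leave the tag and fold intact.

I therefore expect two bands from wild type plus GST-LcrH: His-LcrQ at roughly 13–15 kDa and GST-LcrH at roughly 45 kDa. The variant plus GST-LcrH should give only the His-LcrQ band. Wild type plus GST and variant plus GST should each also give only His-LcrQ, with no 26 kDa GST band. Every input should show both added proteins.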